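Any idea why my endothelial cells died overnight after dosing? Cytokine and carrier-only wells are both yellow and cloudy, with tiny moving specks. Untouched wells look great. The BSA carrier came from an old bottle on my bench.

This is almost certainly bacterial contamination from the old BSA. Yellow, cloudy medium with moving specks overnight is typical, and the carrier is what the affected wells share.

1. Bleach and discard the plate, since antibiotic rescue isn't worthwhile. Clean the hood, pipettes and incubator shelf, and watch neighbouring cultures for a few days.
2. Discard the BSA and everything made with it, including frozen cytokine stocks if you reconstituted them in it. Filtering won't save them, because endotoxin passes through and activates endothelial cells.
3. Make fresh 0.1% carrier from low-endotoxin, culture-grade BSA in sterile PBS. Pass it through a 0.22 µm filter and freeze single-use aliquots at −20 °C.
4. Reconstitute a new cytokine vial and repeat with untouched and carrier-only controls.

Before opening that vial, incubate your dosing medium without cells or antibiotics for 48 hours, both alone and with the new carrier. Both should stay clear. If you want proof of the source, include a sealed tube of medium with a drop of the old BSA before you throw it out. Should the medium alone turn cloudy, replace that too, as a shared tip may have carried bacteria back into the bottle.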